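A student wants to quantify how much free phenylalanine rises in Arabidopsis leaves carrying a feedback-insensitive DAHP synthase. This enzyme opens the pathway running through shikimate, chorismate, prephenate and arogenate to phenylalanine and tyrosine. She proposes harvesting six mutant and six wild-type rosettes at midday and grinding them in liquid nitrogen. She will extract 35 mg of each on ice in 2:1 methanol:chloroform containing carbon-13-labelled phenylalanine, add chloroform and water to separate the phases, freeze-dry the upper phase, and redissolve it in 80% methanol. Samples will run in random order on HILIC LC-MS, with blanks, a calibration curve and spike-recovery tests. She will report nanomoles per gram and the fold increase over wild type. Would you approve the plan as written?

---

Most of this looks sound, so I want to ask what else distinguishes a mutant extract from a wild-type one. A different matrix could change ion suppression or recovery, but labelled phenylalanine added at extraction corrects both. Midday harvesting handles the daily rhythm, and random order handles drift. Freezing and cold solvent should largely stop protein breakdown. None of those gives me reason to object.

The mutation, though, opens the entrance to the whole pathway. Intermediates may pile up along with the product, especially since arogenate dehydratase is itself inhibited by phenylalanine. Could any of them become phenylalanine in the tube? Prephenate decomposes to phenylpyruvate, which has a different mass. Arogenate is the problem: I know from its chemistry that acid readily makes it lose carbon dioxide and water, giving phenylalanine itself.

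Her extraction adds no acid, but it has no buffer either. Leaf vacuoles release organic acids, and drying concentrates them together with the arogenate. Some conversion is therefore plausible. If the mutant holds disproportionately more arogenate, both its absolute value and the fold increase would be inflated. I cannot tell the size of that risk from the description.

Would her controls reveal it? Blanks contain no arogenate. The internal standard and spike recovery follow the fate of existing phenylalanine, so they could look perfect while more was being made. Chromatography cannot distinguish molecules converted before injection, and six replicates would simply reproduce the bias.

The useful test is to split frozen powder from each genotype and compare her procedure with one kept mildly alkaline, using a volatile buffer, and injected promptly without drying. A deliberately acidified portion of that extract would show how much convertible material is present. If acid adds little phenylalanine and the two procedures agree, her original method stands. If her procedure reads higher, she should use the alkaline one throughout.

I would not approve it quite as written. I am fairly sure the chemical route is real, and that small comparison should come before she processes the twelve rosettes.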